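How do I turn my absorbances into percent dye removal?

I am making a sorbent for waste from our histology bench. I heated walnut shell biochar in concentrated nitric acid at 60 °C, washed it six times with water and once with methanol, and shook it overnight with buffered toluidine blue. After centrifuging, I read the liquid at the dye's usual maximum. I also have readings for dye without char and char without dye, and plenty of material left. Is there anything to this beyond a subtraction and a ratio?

Best answer: Normally you would subtract the char blank and compare with the dye control, but that assumes the leftover dye keeps its spectrum. Biochar oxidized in nitric acid can shed brown fragments even after washing like yours. These apparently bind dissolved dye and can move its band about 35 nm toward the red. Absorbance at the usual maximum then drops, and dye still in the liquid gets counted as removed. Your blank contains no dye, so it corrects only for the fragments' own color.

Hold off on a percentage until you have done the following at your working pH.

1. Shake the char in plain buffer at the same dose, also overnight, and centrifuge. Keep this leachate, and treat any brown color as a warning.
2. Scan full spectra of the leachate, the test supernatant and the dye control, with replicates.
3. Subtract the leachate spectrum from the test spectrum. This is the key comparison: the remaining band should match the control in position and shape, within replicate scatter.
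4. Add known dye concentrations to solid-free leachate, subtract its background, and compare with standards in buffer. With no char present to remove dye, a difference shows interference. This is a logical check on an inferred mechanism, and it is not an established test.
5. If shape and response are unchanged, convert your readings with a standard curve and calculate 100 × (C0 − Cf)/C0. Here C0 is the control concentration and Cf is the residual concentration.
6. If the band has moved, report the leaching and the shift, say that this assay cannot quantify adsorption, and leave the char out of any ranking. Reading at the new peak will not help, since free and bound dye may absorb differently.

In that last case, a number requires a separately validated method, such as chromatography with spike recovery. You could also oxidize a fresh batch more gently and check it the same way.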